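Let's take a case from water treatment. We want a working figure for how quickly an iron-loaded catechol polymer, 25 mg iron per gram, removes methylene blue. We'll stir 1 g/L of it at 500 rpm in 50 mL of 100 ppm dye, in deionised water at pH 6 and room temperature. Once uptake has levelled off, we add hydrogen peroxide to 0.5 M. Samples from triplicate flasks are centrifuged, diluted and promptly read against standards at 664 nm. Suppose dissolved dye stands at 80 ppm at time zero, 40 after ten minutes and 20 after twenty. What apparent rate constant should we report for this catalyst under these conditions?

Your concentrations halve in each ten-minute interval, from 80 to 40 to 20 ppm. That is first-order behaviour over the measured range, and it fits the conditions, since 0.5 M peroxide is about two thousand times the 0.25 mM dissolved dye and should stay in large excess.

One question is whether the dye would fade that quickly without the catalyst. To inflate the constant by even a tenth, background bleaching would have to remove roughly 13% of the dye in twenty minutes. Methylene blue is stable in room light on that timescale, and unactivated peroxide attacks it only slowly at pH 6 and room temperature. I would roughly expect a loss of a few percent at most, against your 75%. A peroxide-only flask would document this, but is unlikely to alter the figure.

Adsorption could also mimic degradation on this polymer, but you have let uptake level off before starting the clock. The initial fall from 100 to 80 ppm is therefore already excluded. Some bound dye may exchange with the solution as the reaction proceeds, which is part of what an apparent constant describes.

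Report an apparent pseudo-first-order rate constant of about 0.069 per minute, from ln(80/20) divided by twenty minutes, equivalent to a ten-minute half-life. State that it describes loss of dissolved dye after adsorption equilibrium, at 1 g/L catalyst, 0.5 M peroxide, initial pH 6, room temperature and 500 rpm.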